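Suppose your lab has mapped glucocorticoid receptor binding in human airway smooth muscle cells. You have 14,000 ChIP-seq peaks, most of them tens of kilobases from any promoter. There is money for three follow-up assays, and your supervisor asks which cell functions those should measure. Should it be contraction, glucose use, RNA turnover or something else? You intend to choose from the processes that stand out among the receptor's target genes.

Your shortlist depends on how you assign those peaks. Proximity alone misses enhancers that skip genes, so overlap distal peaks with pooled DNase and CAGE enhancers, and follow their contact or correlation links to targets. Keep the original boundaries, since padding to 1 kb more often hurts than helps. Now, the crucial step: give every unlinked peak to the nearest start site, just as you do for peaks within 5 kb of one. Catalogs are so incomplete that dropping those peaks forfeits your advantage. Then run Poly-Enrich, which adjusts for assigned length, and choose your assays.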